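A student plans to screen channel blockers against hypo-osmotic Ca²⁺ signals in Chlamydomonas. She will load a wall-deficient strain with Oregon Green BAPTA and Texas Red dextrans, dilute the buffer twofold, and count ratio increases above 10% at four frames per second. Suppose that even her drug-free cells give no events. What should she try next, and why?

Model answer: Her assay relies on a cell that lacks a structure still giving the intact cell's response. That is reasonable if the structure merely resists the stimulus. But it may also help detect the stimulus, or its loss may change the cell in other ways.

Here the structure is the wall. Although unrestrained swelling might be expected to open more channels, wall-deficient Chlamydomonas tend to give no spikes under hypo-osmotic shock, despite responding more readily than walled cells to salt. The evidence is limited, and a sensory role for wall-membrane contacts is only a suggestion. Strengthening the shock alone would probably leave her with nothing to block.

She should change to a walled wild type. Twofold dilution is too weak, so she should switch rapidly to deionized water containing 50 µM CaCl₂. Because spikes average only about 6%, she should count ratios more than 3% above baseline for at least two consecutive frames, checking false positives in unstimulated traces. Screening can begin once roughly half or more of her drug-free cells respond.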